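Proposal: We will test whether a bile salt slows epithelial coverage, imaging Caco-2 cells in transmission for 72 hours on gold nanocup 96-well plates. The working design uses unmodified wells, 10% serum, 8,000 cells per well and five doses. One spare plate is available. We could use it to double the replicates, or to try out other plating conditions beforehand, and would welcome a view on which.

Review: You are seeking a decrease in a signal that comes solely from material lying against a sensor. If little material gets that close to begin with, the control has almost nowhere to fall, and replication won't enlarge it.

Lightly seeded cells on unmodified gold may give just such a feeble control. The dose curve would look flat, and an inhibitory bile salt could be reported as harmless.

Spend the plate on conditions. Serum on bare gold can be bettered for Caco-2 by polyethyleneimine (PEI), which can also surpass poly-L-lysine and collagen IV for attachment and signal. The record across labs is mixed, so test all four. Apply 50 µL of 100 µg/mL PEI for two hours at 37°C, wash twice with sterile water, and take baselines in the matching medium. Include 20,000 cells per well, which should read stably where 5,000–10,000 reads sparsely. Because PEI might bind a negatively charged bile salt or mask its effect, retain a few uncoated or collagen wells in the main experiment.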